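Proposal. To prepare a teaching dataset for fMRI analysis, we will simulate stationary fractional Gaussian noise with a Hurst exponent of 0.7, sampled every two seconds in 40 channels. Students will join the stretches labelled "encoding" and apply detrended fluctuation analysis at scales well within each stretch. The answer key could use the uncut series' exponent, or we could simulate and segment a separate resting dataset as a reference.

Review. Judging a stitched series against an intact one would trouble me with real task BOLD. There, joining short, phase-locked segments generally raises the exponent towards that of segmented rest, possibly by altering the trial rhythm or the fitting range, so regional comparisons need similarly processed data.

For that problem to arise, however, the cutting has to change the scaling being measured. Your signal is a stationary fractal with no task response added. The labels select statistically equivalent stretches, and such signals tolerate cutting and stitching at the scales you propose.

Take the first option. Use the uncut exponent in the answer key, and expect students to recover about 0.7, with ordinary estimation error. A segmented resting reference is unnecessary.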